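This method is for screening filamentous fungal mutants for sensitivity to an inhibitor such as furfural. Screening by optical density alone can discard sensitive strains. In Neurospora crassa at 60 mM furfural, a deletion strain can fare about 40% worse than wild type on agar yet show no extra lag or inhibition in static, 20-hour microplate cultures.

The reason is unknown. Early optical density may reflect germination and initial biomass more than sustained hyphal extension. Alternatively, the defect may need stronger or longer stress: 60 mM stalls wild type for about 40 hours on agar but only five in liquid.

For furfural screens in N. crassa, run both formats before discarding a strain. Use 0, 15, 30 and 60 mM, since some differences appear only at moderate doses and others only at the strongest. Score germination, lag and growth separately, as a mutation can change one without the others.

On agar, follow colonies for several days, long enough to measure extension after recovery. To allow for mutants that grow slowly anyway, divide each strain's treated rate by its untreated rate, then compare that ratio with wild type's.

One workable liquid setup is 200 µl of Vogel's medium with 1.5% sucrose and 2 × 10^6 conidia/ml, unshaken at 34 °C. Read absorbance at 490 nm every 15 minutes for 20 hours against blanks with matching furfural, and record both lag and final growth.

Count germinated conidia after four and six hours with and without 30 mM furfural, since both growth assays can miss a germination effect. Keep any strain that differs reproducibly on any measure. To test whether the deletion is responsible, restore the gene and repeat the assay that revealed the hit.

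Microplates can detect increased furfural tolerance in N. crassa, and they are a reasonable choice when only early submerged growth matters. For other fungi, inhibitors, carbon sources or shaken cultures, add agar plates anyway if that is cheap. If it is costly, first run wild type and several mutants known to be sensitive on agar in triplicate in both formats, untreated, at your screening dose and at doses that inhibit wild type equally. Rely on microplates with agar spot checks only at a liquid dose that reveals all those mutants, since agreement among normal strains says little about missed hits.

By default, screen in both formats and drop only strains that look normal on every measure.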